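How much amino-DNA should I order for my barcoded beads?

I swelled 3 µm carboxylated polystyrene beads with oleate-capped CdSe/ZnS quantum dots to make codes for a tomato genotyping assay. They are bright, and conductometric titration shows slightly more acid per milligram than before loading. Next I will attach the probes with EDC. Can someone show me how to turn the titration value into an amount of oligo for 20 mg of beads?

Best answer: First measure what the loaded beads can couple, using a reporter that you bind, release and read in the supernatant. Oleate-capped dots collect at the bead surface, where they probably block carboxyls, while their ligands apparently add groups that only protons reach. Titration can therefore rise while capacity falls to about a third. That fraction comes from limited evidence, so test loaded and unloaded beads in replicate, with no-EDC and solvent-only swelling controls.

Activate 5 mg with excess EDC/sulfo-NHS in MES, pH 5, for an hour. React overnight in phosphate, pH 8, with N-APPA, an amine carrying a pyridyl disulfide, and check that a larger dose adds no signal. Wash thoroughly, then cleave with 4 mM TCEP for 45 minutes. Pellet, wash twice and read the pooled supernatants at 343 nm.

Capacity in nmol/mg is 10⁶AV/(8,000lm), where A is blank-corrected absorbance, V is volume in mL, l is path in cm and m is mass in mg. Multiply by 20 for your ceiling, then optimize oligo input on small aliquots before ordering in bulk.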